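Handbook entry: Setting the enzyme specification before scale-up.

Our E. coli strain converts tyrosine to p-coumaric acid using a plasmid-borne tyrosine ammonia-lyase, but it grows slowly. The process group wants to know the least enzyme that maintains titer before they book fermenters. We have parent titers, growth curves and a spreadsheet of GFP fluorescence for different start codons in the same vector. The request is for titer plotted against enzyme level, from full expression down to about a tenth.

1. Build the enzyme axis from measurements of the lyase. Start-codon strengths can shift severalfold and swap rank between genes, even in one vector, so GFP percentages could give the wrong specification.
2. Check the first few lyase codons for in-frame starts, because these may sustain expression whatever you substitute.
3. Randomize the lyase's own start with primers carrying N at all three positions. This retains codons that GFP would have ruled out. Sequence the pool to confirm even base representation.
4. Assay titer and biomass for about 100 colonies beside the parent. If three of the 64 codons are suitable, you have a 99% chance of including one.
5. Sequence, rebuild and retest clones spanning the response, including fast growers that retain titer. Rebuilding separates codon effects from stray mutations.
6. Quantify lyase protein, piloting each construct over a wide dilution series. Titer cannot reveal enzyme level once the enzyme is in excess.
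7. Plot titer against measured protein. Specify the lowest level that reliably holds titer, and send that rebuilt strain forward.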